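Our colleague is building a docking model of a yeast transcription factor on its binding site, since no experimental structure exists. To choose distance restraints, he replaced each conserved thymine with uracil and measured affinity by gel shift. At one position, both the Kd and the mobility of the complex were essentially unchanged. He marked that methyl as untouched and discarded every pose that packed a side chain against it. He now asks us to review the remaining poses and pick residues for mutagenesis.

The choice of residues should wait, because the filter may have discarded the correct pose. A complex deprived of a methyl can rearrange, apparently recovering the lost energy, and equal gel mobility cannot exclude local distortion.

He should prepare duplexes of about 60 base pairs with T:A, U:A, C:G and 5-methyl-C:G at that position and measure all four affinities in replicate. He should then judge RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] against their errors, with RT equal to 0.59 kcal/mol at 25 °C. He also needs DNase I footprints of the end-labeled thymine, uracil and methylcytosine duplexes, both free and saturated. A uracil difference appearing only with protein means that his original Kd described a different complex.

If methylation rescues binding with a normal footprint, the discarded poses deserve priority, although any restraint should be loose because methyls also affect DNA shape. If neither comparison shows an effect, binding stays specific and the footprints match, his filter is reasonable. If both cytosine duplexes lose specific binding, he should leave the position unrestrained.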